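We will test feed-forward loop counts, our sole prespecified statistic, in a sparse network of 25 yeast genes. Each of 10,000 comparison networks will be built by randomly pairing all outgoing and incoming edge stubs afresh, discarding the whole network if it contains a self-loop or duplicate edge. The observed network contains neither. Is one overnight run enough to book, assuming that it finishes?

Multiple testing is the obvious worry, but only one hypothesis is being tested.

More interesting is that the error estimate comes from a single run, which misleads when repeats inherit a common history. With edge switching, each network descends from the last, so even 10,000 can understate the spread, and significance needs replicating across chains. Here, nothing is inherited. Fresh pairing with complete rejection gives independent, uniform draws, and a second run would merely enlarge the sample. The draft also specifies counts, so it won't be confused with a test of concentration, the loops' share of subgraphs, whose verdict can differ.

1. Book the single run.
2. Save the loop counts from all 10,000 accepted networks.
3. Find b, the number matching or exceeding the observed count.
4. Report fold enrichment and p = (b + 1)/10,001.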